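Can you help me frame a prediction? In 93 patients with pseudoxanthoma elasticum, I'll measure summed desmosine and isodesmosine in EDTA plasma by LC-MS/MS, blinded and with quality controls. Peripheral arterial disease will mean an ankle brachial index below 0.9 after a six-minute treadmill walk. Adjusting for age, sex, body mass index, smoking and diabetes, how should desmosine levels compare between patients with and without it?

I start with the source of the signal. Desmosine and isodesmosine are cross-links released when mature elastin breaks down. Pseudoxanthoma elasticum fragments and calcifies arterial elastic fibres, so patients with worse leg disease should plausibly release more. But lungs, skin and aorta contribute too. Against a plasma background of roughly 0.2 to 0.5 ng/mL, I'd expect the extra arterial contribution to be a few hundredths of a ng/mL.

Could that be detected? If the between-patient standard deviation is roughly 0.1 ng/mL and the groups are reasonably balanced, the standard error of their difference is about 0.02 ng/mL. A difference of 0.04 would be just detectable. Assay imprecision of around 10% adds relatively little to that spread. Nor should the source run out, since the body holds a large elastin pool that turns over across decades.

I also wonder whether calcified arteries could resist the cuff and give falsely normal indices. That would have to misclassify many affected patients to erase the contrast. Severe incompressibility isn't the usual pattern in this disorder, and exercise reveals pressure drops missed at rest, so I expect at most some dilution.

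Finally, desmosine is cleared by the kidneys, so a filtration deficit of roughly 10 to 20% in the affected group could mimic a small rise. Substantial renal impairment isn't typical here, though, and adjusting for age and diabetes should absorb much of the difference. Adding estimated filtration rate would be a useful sensitivity check.

My prediction is that adjusted plasma desmosine will be modestly higher in patients with peripheral arterial disease, by roughly 10 to 15%, with extensive overlap and a confidence interval that may come close to zero. The crude difference will probably be larger, because both rise with age. I'd frame it as a group-level association with arterial disease, too small to classify individual patients.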